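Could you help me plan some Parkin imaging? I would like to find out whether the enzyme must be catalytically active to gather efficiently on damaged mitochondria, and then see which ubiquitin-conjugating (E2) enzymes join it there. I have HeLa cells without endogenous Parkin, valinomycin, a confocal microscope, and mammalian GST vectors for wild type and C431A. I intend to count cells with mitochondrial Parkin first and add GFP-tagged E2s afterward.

Mitochondrial Parkin signal builds up through a loop. Parkin binds phospho-ubiquitin and deposits more ubiquitin, which PINK1 phosphorylates into new docking sites. C431A cannot feed this loop, so it is normally recruited less well than wild type. Fused to dimeric GST or oligomeric Ash, however, it accumulates anyway. This rescue needs the phospho-ubiquitin binding site, since A320R abolishes it. Tag self-association is the likely explanation, though loosening of Parkin's closed shape remains possible. Your GST counts could therefore wrongly suggest that catalysis is dispensable.

1. Reclone both proteins with HA alone or EGFP. This matters most, because these tags leave the defect visible.
2. Treat with 10 μM valinomycin for 3 hours, alongside DMSO controls. Stain mitochondria and compare mutant with wild type at similar expression.
3. If you need some other tag, even a monomeric one, run its C431A fusion beside HA-C431A, with wild type for each tag. Change tags if your mutant is recruited clearly better than HA-C431A. Keep yours if both mutants are recruited poorly and both wild types well. Troubleshoot if either wild type fails or HA-C431A matches wild type. This reveals masking without explaining it.
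4. For the E2 question, exploit the rescue by coexpressing Ash-Parkin C431A with each E2 fused to tetrameric Azami-Green. This pairing shows UBE2L3 recruitment that GFP tagging with active Parkin misses. Keep each E2's catalytic cysteine and remove any membrane anchor.
5. Apply the same treatment, with binding-defective UBE2L3 F63R as the negative control. Count only mitochondrial signal gained on depolarization, because some fusions form dots at baseline.
6. Assay the activity of recruited E2s separately, since a bound E2 can support little ubiquitination.

Start by making the HA pair for the catalysis question and Ash-C431A for the partner search.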